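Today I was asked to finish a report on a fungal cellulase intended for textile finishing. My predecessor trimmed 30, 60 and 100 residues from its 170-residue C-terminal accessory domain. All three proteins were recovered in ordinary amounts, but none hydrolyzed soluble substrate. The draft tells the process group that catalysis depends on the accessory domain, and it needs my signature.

I cannot sign until we have assayed the catalytic domain alone. Every trimmed enzyme still carries a piece of the accessory fold, and that piece could spoil activity without lowering yield. Taking it all off might revive the enzyme. I will place stops at three positions in the connecting linker and compare equal molar amounts with intact enzyme and a blank. Reproducible activity would show that the domain is unnecessary on this substrate. If all three remain inactive yet appear folded, the draft's claim becomes much stronger.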